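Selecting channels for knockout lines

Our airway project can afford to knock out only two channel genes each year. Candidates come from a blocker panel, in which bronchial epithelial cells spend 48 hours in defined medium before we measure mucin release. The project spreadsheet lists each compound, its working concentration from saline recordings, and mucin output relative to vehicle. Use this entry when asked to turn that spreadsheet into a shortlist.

1. Mark inactive compounds as unresolved for now. Medium can strip much of a blocker's effect within minutes, even without serum, so ranking the spreadsheet directly could discard the best target.
2. Prepare each compound from its working concentration to several tens of times that, in fresh saline, in medium warmed for 15 minutes, and in medium kept on cells for 48 hours. This separates rapid from gradual loss.
3. Test these and drug-free medium on voltage-clamped cells expressing the target. Enter percentage block, 100 × (1 − current with drug / current without drug). Every compound needs its own entry, because the evidence is too sparse for a shared multiplier.
4. Where block faded, repeat the mucin assay up to a dose with strong 48-hour block. A real dependence should follow measured block.
5. Since higher doses can hit other targets, include a second blocker, cell counts, another secreted product, and a target-negative line expressing related channels.
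6. Shortlist channels with specific effects. Reject a channel only if mucin was unchanged despite strong block in medium.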